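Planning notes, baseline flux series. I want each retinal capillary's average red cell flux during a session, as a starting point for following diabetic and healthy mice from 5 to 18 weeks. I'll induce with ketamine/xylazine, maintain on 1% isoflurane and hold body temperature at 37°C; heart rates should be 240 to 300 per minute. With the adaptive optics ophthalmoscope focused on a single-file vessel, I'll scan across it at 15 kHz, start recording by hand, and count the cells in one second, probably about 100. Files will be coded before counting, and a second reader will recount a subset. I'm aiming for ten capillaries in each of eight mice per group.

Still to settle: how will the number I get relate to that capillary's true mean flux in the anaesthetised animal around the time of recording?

The count registers cells crossing the scan line, so it measures flux without assumptions about cell length or speed. At 100 cells per second there are 150 scans per cell interval, ample to resolve passages in a focused, single-file vessel.

Starting at an arbitrary cardiac phase could matter if the record covered only part of a beat. Here it covers four to five beats, and complete cycles average out. Even with flux swinging 30% either side of its mean, the leftover partial cycle contributes at most roughly 2%, in no consistent direction.

Irregular cell spacing and slower changes in vascular tone also make one second differ from the next. Purely random arrivals would give about 10% scatter on 100 cells, and slow drift adds some more. Under steady anaesthesia and temperature, this limits precision without creating bias, provided recording is not deliberately started when flow looks brisk.

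The count should therefore be an essentially unbiased estimate of that capillary's mean flux around the time of recording, typically within roughly 10 to 20%, with negligible error from cardiac phase. It is a suitable baseline, and a few records spaced over several minutes would tighten any individual capillary's session average.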